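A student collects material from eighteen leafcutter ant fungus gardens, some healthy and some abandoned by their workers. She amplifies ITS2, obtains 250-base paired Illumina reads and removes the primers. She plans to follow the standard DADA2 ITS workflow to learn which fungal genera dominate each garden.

**Why might her table omit a garden's commonest fungus?**

Some genera, including Trichoderma, can suffer a mid-read quality collapse. Their pairs fail filtering or merging, which exaggerates the remaining genera.

**What should she change?**

Before filtering, she should apply Trimmomatic's SLIDINGWINDOW:5:20 in paired-end mode to every sample and keep complete pairs. This removes the faulty tails, whereas relaxing maxEE leaves them to block merging.

**How can she tell whether it mattered?**

She should compare retention and genus counts with and without trimming, checking also that long amplicons still merge.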